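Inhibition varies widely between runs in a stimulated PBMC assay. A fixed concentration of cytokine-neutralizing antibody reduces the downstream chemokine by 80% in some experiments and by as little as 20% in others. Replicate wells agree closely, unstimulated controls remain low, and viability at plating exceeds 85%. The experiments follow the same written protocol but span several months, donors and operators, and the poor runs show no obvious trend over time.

My best bet is donor variation, exaggerated by testing one antibody concentration. Strong producers may make more cytokine than you can neutralize, while other donors drive the chemokine through parallel pathways. Next comes stimulus strength, which shifts with reagent lot, cell counting and monocyte content, followed by antibody handling or timing. Tight replicates don't exclude errors affecting a whole plate.

First, plot existing inhibition against the chemokine level without antibody, marking donor, operator and lots. Check that those control wells were within the standard curve, since saturation understates inhibition.

Then have two operators test frozen cells from two good and two poor donors side by side with shared reagents. Run an eight-point antibody titration reaching at least tenfold above your usual dose, at both the usual and a lower stimulus dose. Include an isotype, and measure the target cytokine in antibody-free wells.

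If more antibody rescues poor donors, raise the dose or reduce the stimulus. If inhibition plateaus low, suspect another pathway and confirm with receptor blockade. If results follow the operator, watch each other's setup and standardize counting and antibody addition, ideally 30 minutes before stimulation. If everything works, compare old and fresh reagent aliquots.

From then on, use single-use antibody aliquots and include a frozen reference donor in every run to distinguish assay failure from biology.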